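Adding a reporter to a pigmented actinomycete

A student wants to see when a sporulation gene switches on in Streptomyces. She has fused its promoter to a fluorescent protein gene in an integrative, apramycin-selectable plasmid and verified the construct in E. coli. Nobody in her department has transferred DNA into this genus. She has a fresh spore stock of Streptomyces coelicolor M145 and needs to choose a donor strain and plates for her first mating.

Use the standard mating, with ET12567/pUZ8002 as donor on soy flour mannitol agar (SFM) containing 10 mM MgCl₂. An untested isolate can grow on SFM yet yield no exconjugants, so it would warrant casein starch agar in parallel and a trial of a methylating donor. M145, however, conjugates reliably on SFM and is known to restrict methylated DNA, which settles both choices. Mix heat-shocked spores with washed donor cells, incubate at 30 °C for 14–20 hours, and overlay with nalidixic acid and apramycin. Include a plasmid-free donor control and confirm integration by PCR.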